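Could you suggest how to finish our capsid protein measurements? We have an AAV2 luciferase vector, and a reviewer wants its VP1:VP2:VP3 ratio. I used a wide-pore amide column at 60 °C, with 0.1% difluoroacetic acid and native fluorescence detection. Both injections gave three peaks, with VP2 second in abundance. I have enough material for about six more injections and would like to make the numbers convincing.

Most people would spend the remainder on replicates, but those would only sharpen a potentially biased answer. Your hot HILIC column encourages VP1 to overlap VP2, which can understate VP1:VP2 about twofold and wrongly put VP2 second, despite three recognizable peaks.

Spend your next injection at 25 °C instead, with a shallow gradient and a longer collection window. Cooling should deepen the valley between them. Once it approaches baseline, collect your replicates there. If it remains high, give the reviewer VP1 plus VP2 together unless intact mass spectrometry can distinguish their contributions.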